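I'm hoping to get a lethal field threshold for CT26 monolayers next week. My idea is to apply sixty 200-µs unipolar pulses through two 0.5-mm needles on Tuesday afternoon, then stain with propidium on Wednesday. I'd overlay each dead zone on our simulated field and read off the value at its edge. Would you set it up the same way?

Switch to a 1.2-mm cathode and stain on Tuesday, 2–4 hours after pulsing. Lethal trains like yours make thin cathodes bubble, which your simulation ignores. Lesions also peak early and then hold or shrink, so Wednesday's threshold could read higher.

Keep the 0.5-mm anode, space the centers 2.2 mm apart, and resimulate at 1 V. Multiply the field at the anode-side border by your voltage.

Experience varies among labs, so watch for gas and compare early wells with separate 24-hour wells. Unless your lesions grow overnight, report Tuesday's value.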